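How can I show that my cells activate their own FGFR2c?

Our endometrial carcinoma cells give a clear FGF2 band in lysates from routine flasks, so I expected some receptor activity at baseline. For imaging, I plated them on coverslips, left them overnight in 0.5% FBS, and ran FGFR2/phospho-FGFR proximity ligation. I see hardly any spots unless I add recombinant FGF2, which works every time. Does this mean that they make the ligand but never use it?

**Best answer**

You measured ligand in fed cells and phosphorylation in starved cells. FGF2 can drop sharply overnight in low serum, taking basal signaling with it while the receptor remains ready to respond. Look for the loop in your normal 10% FBS, and measure the ligand under both conditions.

Start with coverslips grown for roughly 48 hours in 10% FBS, until 60–70% confluent. Wash them, return the main set to fresh 10%, and put a parallel set in 0.5% for 16 hours.

Each set needs four treatments over the closing 30 minutes: vehicle alone, FGF2 (10 ng/mL) with vehicle, the FGFR inhibitor infigratinib (300 nM), and FGF2 with inhibitor. Keep heparan sulfate (5 µg/mL) in all of them.

Fix with 4% paraformaldehyde for 30 minutes and repeat your assay, including each primary antibody alone as a control. Score total spots divided by total nuclei. Stain spare coverslips from both sets for FGF2, without adding any recombinant protein.

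Then read staining and spots together:

- FGF2 plus plentiful basal spots that vanish with inhibitor fits an autocrine loop, even if added ligand barely raises an already high count.
- Loss of both after starvation, with spots restored by added FGF2, suggests that your overnight step switched the loop off.
- A starved negative deserves trust only when FGF2 is still expressed.

Serum can carry activators too, so see whether the full-serum signal outlasts a wash and 30 minutes in low serum. To identify the ligand, compare overnight neutralizing anti-FGF2 with matched IgG in full serum, choosing a host species your probes ignore. Titrate from 25 µg/mL, a dose taken from organoid growth assays. Finally, knock down FGF2 to establish where it comes from.

Experience varies between labs, and direct evidence for the masking is confined to one endometrial line. Some other cell types maintain FGF loops without serum or even release more FGF2, so check both sets before deciding how yours behave.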